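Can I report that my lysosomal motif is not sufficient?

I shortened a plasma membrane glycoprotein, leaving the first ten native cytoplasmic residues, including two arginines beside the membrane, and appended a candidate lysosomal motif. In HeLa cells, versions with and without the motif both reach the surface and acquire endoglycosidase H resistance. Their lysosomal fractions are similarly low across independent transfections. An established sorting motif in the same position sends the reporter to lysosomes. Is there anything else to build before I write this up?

You can write it up. A negative result is suspect when a flush truncation strips away the helix's basic flank, because the protein may stall in the endoplasmic reticulum despite having a working motif. That calls for restoring the residue with and without the motif. Your reporter already has its native arginines, and its mature glycans and surface staining show that it exits. The positive control also shows that it can be redirected. Present the lysosomal fractions with their uncertainty and conclude that the candidate is insufficient in this reporter and cell type.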